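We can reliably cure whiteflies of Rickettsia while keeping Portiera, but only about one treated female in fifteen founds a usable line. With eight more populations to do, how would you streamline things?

I'd keep the cure unchanged for now and run two or three populations at a time. At your success rate, 45 females per population gives about three lines and a 95% chance of at least one.

Save labour by isolating females in clip cages, letting them lay, then freezing them. Test only families that breed well, starting with pooled offspring. Confirm Rickettsia loss and Portiera retention in individuals over three untreated generations.

If families fail through producing only sons, give founders untreated males from their own population, since unmated females produce no daughters. If they simply dwindle, allow a generation of recovery in bulk before isolating females. If treated females lay fewer eggs than untreated ones, the drug itself may be harming fertility even with Portiera intact, so pilot a lower dose for longer and check clearance in the offspring.

Alternatively, backcross an existing cured line to males from each population for six generations. This avoids further curing, provided they interbreed and shared mitochondria and Portiera are acceptable.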